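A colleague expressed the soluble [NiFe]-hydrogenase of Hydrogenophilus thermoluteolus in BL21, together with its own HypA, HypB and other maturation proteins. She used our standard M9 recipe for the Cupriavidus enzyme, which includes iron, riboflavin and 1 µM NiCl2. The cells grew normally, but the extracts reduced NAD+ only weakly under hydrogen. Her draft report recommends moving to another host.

Rejecting the host now could blame BL21 for an unsuitable nickel dose. Although 1 µM satisfies the Cupriavidus soluble enzyme in M9 autoinduction, where more can hurt, its IPTG-induced regulatory counterpart can improve up to 100 µM even with a permease. Labs get conflicting results for unknown reasons, so she must check her own enzyme. She should grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM, measure growth and specific activity, and judge the host at the lowest dose giving peak activity.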